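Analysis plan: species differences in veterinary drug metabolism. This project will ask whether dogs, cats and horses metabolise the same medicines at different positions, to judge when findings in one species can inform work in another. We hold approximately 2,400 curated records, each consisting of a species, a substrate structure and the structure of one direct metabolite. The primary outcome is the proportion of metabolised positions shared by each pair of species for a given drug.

Positions will be assigned by maximum common substructure (MCS) alignment followed by chemical rules. The mapper is fixed in advance because false sites would distort the overlap between species. Our records lack co-reactants, and on such data RXNMapper can fall nearly twenty points below MCS in exact matches, probably by mapping substrate atoms into added groups. LocalMapper performs comparably to MCS and is an acceptable alternative.

1. We will exclude multistep records, simultaneous transformations and chiral inversions, then standardise charges and tautomers. Heavy-atom counts and subgraph containment will determine each pair's class.
2. When a larger metabolite contains its substrate, we will label atoms gaining a neighbour, or the carboxyl carbon for carnitine conjugates. Glutathione conjugates will be detected beforehand and labelled at the atom receiving sulfur.
3. When a smaller metabolite lies within its substrate, we will label the departing carbon at the cut, or the retained neighbour of a departing heteroatom. Ester hydrolysis will be assigned to the carbonyl carbon, or to phosphorus or sulfur in inorganic esters.
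4. All other pairs are complex. Oxidative dehalogenation will be assigned to the halogen-bearing carbon. Identical skeletons will be labelled where hydrogen count or charge changes, and the remainder by changed environments under a looser MCS. Epoxide hydrolysis takes both carbons, and lactone hydrolysis takes the carbonyl carbon.
5. We will add symmetry-equivalent atoms and store the rule applied.
6. A chemist will independently annotate about 140 random records, from n = 1.96²p(1−p)/e² with p = 0.9 and e = 0.05. Because support for the mapper ranking comes from a single database, all three mappers will be scored on this sample. Exact, partial and neighbour-only matches will be reported separately, and partial matches examined for substrate atoms inside added groups.

Species will be compared only after manual review of the complex class, where errors are most likely.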